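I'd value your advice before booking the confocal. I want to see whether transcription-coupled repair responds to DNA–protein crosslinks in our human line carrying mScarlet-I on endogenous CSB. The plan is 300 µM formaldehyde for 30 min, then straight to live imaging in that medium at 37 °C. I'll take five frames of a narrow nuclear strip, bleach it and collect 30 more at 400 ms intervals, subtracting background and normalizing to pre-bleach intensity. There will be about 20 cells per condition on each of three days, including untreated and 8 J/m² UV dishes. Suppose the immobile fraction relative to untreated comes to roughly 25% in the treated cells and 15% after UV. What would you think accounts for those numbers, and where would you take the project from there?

Your treated cells differ from both comparators in being imaged in a crosslinker, so any direct tethering of CSB to chromatin would not cancel against untreated cells. However, 300 µM is about 0.001% formaldehyde, roughly a thousandth of the concentration used for chromatin fixation. Chemistry alone would have to trap about a quarter of CSB, which is unlikely at that dose. Sparse crosslinks can readily stall polymerases, though, because each traverses many kilobases.

The UV comparison also differs in lesion number and timing, since formaldehyde keeps generating damage during imaging. That could plausibly shift the percentages by enough to affect their ranking, so keep imaging windows matched and don't read 25% versus 15% as more efficient repair. With 12 seconds of recovery, "immobile" simply means bound for longer than roughly that period.

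I would attribute your numbers to CSB binding RNA polymerase II stalled at damage, most likely DNA–protein crosslinks after formaldehyde and photolesions after UV. Book the confocal, and include dishes pretreated with THZ1 or flavopiridol long enough to clear elongating polymerase, alongside inhibitor-only dishes. I expect the extra immobilization largely to disappear, which would establish transcription dependence and exclude nonspecific fixation. Then follow CSB mobility and nascent RNA synthesis after washout, and compare transcription recovery and survival in CSB, CSA, UVSSA and XPA knockouts. That will show whether recruitment matters for recovery and whether downstream nucleotide excision repair is needed.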